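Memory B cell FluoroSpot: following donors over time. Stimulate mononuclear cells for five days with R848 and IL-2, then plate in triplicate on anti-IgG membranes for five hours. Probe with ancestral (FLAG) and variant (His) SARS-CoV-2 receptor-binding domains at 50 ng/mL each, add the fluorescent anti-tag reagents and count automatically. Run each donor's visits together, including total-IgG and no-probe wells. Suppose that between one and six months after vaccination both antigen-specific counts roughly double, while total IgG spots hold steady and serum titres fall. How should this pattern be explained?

Let's separate the sources of the two measurements. Serum antibody comes from plasma cells, many of which are short-lived after vaccination. Our spots come from memory B cells that we have driven to secrete in culture. These populations can move in opposite directions.

Now suppose we concluded that memory had grown and were wrong, despite clean controls. Could the tags be responsible? FLAG and His detection may differ in sensitivity, and neither total-IgG nor no-probe wells would show it. But we are comparing each probe with itself over time, with all visits run together, so a fixed sensitivity difference cancels in the fold change. It could distort an ancestral-versus-variant comparison, for which we would swap tags, but it cannot make both counts double.

A less visible possibility is affinity maturation. At roughly 2 nM probe, weak antibodies at one month might go undetected while their improved descendants register at six months. To explain the whole rise, we would have to miss at least half of the specific cells early and detect them later. Some contribution is plausible, especially for the variant, but each spot concentrates a lot of antibody, and the ancestral count, which should be less vulnerable, rises just as much. That makes it an unlikely sole explanation, and a higher probe concentration on a few paired samples would size it. Meanwhile, steady total IgG spots argue against a general improvement in viability or stimulation.

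So we read this as a real increase in the frequency of circulating antigen-specific memory B cells, most likely from continuing germinal-centre output, while titres fall as short-lived antibody-secreting cells disappear and their IgG decays. These specific cells are a small fraction of all IgG memory, so total spots need not change. We should report an approximate doubling relative to total IgG spots, since we are counting after expansion in culture.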